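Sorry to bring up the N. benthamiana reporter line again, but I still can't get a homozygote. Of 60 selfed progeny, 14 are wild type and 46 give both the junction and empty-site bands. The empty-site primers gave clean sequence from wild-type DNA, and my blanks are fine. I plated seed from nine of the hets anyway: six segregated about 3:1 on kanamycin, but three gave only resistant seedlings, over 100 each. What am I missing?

You almost certainly have homozygotes already: the three plants that gave only resistant seedlings. A third of carriers should be homozygous, and you found three in nine. Your 46:14 also fits 3:1, with homozygotes hidden among the apparent hets. Lethality wouldn't give you true-breeding families.

The likeliest culprit is the empty-site PCR. N. benthamiana is an allotetraploid, so your primers probably amplify the homoeologous region or another duplicate, which stays intact whatever the T-DNA does. Clean sequence from wild type doesn't exclude this, because there the perfectly matched target can outcompete related copies. In a homozygote, the T-DNA makes both alleles too long to amplify, so a related copy can take over and give a band of the same size.

BLAST the primers and your existing read against a current assembly, and sequence the empty-site band from those three parents. Compare it with each related copy and the flank in your junction product, since consistent differences from that flank would point to another copy. Then redesign with the primers' 3' ends on bases unique to the insertion locus, moving further out if necessary. Run a 55 to 65°C annealing gradient on wild type, a segregating parent and a presumed homozygote. You want the band to disappear only in the last. Keep that DNA as a negative control for future runs.

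If you find no second copy, re-extract from fresh tissue, since water blanks won't reveal wild-type DNA introduced during sampling. A second, unlinked T-DNA is much less likely, as 15:1 segregation should give six or so sensitive seedlings per hundred, and your other families were 3:1.

The quickest confirmation is to run the junction PCR on about 20 unselected seedlings from each of the three families. All will be positive if the parent was homozygous, whereas a het would manage that only about 0.3% of the time. If specific primers prove elusive, use that test or copy-number qPCR against a known het.

Meanwhile, bulk seed from those three families, and check reporter expression in each, since silencing sometimes appears once a transgene is homozygous.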